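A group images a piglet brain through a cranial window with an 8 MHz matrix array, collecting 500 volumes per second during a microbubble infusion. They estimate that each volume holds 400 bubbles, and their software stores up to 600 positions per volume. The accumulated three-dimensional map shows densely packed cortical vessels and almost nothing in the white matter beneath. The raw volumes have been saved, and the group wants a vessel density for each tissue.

**1. Does the map establish that the white matter has few vessels?**

No. Storing only the strongest 600 candidates can erase a faint bed while leaving a bright one intact. Clutter and noise also produce candidates, so the apparent 200 spare places offer no protection. Check whether volumes actually reach 600, since an unreached limit removes nothing.

**2. Which test should come first?**

Reprocess the saved volumes with unlimited detections, altering no other setting. Compare white matter with a vessel-free region, such as ventricular fluid away from the choroid plexus. Connected vessels rising above that background show that processing caused the gap. This test matters because the crowding explanation is inferred from thin evidence. Its output includes false localizations and cannot supply densities.

**3. How can the group obtain measurable maps?**

They must clean the signal before locating bubbles.

1. Align the volumes by phase correlation.
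2. Apply singular value decomposition to roughly 800 volumes, discarding components before the singular value curve's first inflection.
3. If tissue persists, add a temporal high-pass filter. It suppresses axial speeds below sound speed × cutoff / (2 × transmit frequency). At 8 MHz, 50 Hz corresponds to about 5 mm/s, so slower flow needs a lower cutoff.
4. Subtract the intensity standard deviation of a representative vessel-free region from all voxels.
5. Process positive and negative temporal frequencies separately to distinguish flow directions.
6. Localize with a Gaussian point spread function, comparing a three-voxel-wide kernel with larger ones. Leave no limit that volumes regularly hit.
7. Link positions by optimal assignment, retaining tracks spanning at least 10 consecutive volumes.

These values come from faster, higher-frequency imaging and need tuning. Look for nearly empty fluid, distinct tissues and plausible, unforced counts. If white matter stays blank, report it as not reconstructed while examining filter losses, coverage, sensitivity and perfusion.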